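A liposome assay is meant to tell you how strongly a drug inhibits a membrane protein. But put a transporter in short, saturated lipids, and a greasy inhibitor can seem far weaker than in a native-like mixture, possibly because little gets into the bilayer. The surroundings of a target can make it appear unresponsive.

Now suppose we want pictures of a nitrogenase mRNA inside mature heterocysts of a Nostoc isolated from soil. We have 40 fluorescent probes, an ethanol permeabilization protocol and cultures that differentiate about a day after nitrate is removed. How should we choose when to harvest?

Our probe must negotiate the heterocyst envelope, just as that drug must negotiate lipid. Pick the moment when entry is worst, and we could declare a busy cell silent. We can't simply choose a different envelope, but we can choose its age. In Anabaena, after extended ethanol treatment, you get labeling until about 20 hours, nothing at 24, and labeling again at 48. The aging envelope probably becomes more permeable.

Whether our Nostoc does this needs testing. So sample at 16, 20, 24, 36 and 48 hours, and carry on through any blank. Run a ribosomal RNA probe to see when cells are accessible. Don't presume that late bright cells are new proheterocysts: look for thick envelopes in brightfield, and harvest when the largest fraction of those mature cells labels.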